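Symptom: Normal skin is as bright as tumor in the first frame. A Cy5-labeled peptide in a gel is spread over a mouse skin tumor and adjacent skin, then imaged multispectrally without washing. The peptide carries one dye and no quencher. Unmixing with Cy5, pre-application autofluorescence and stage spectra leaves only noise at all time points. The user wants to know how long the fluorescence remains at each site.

Early brightness on normal skin needs special handling when a probe is quenched and switched on by an enzyme. In that case, intact and activated molecules may emit different spectra, and a single dye reference mistakes the intact glow for activity.

This peptide has no quencher, so it is fully fluorescent from the start and has no activated form to separate. Similar amounts of gel should look similarly bright on both sites. The clean fit also gives no reason to enlarge the library.

Continue with the ordinary analysis:

1. Keep the existing Cy5, tissue and stage references, and fit each cube with nonnegative weights.
2. Check that the brightest frames are unsaturated and that exposure settings stayed constant.
3. Sum the Cy5 component within each treated region and subtract the value from before application.
4. Divide by treated area and plot against time. For the fraction remaining, divide each point by the first value after application.

Report the curves as retained fluorescence, including label still in the surface gel.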